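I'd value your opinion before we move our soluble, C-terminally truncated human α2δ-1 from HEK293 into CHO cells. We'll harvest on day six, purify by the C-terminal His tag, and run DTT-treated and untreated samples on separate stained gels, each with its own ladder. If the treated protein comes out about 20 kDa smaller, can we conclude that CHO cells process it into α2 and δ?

Many people would worry about DTT diffusing into the untreated lane, but your separate gels rule that out. My concern is that you would be deciding what a molecule contains from how far it runs. Breaking internal bonds can alter migration without releasing anything. Although this usually makes a single chain slower, it doesn't invariably do so, and a faster band can be mistaken for a lighter one.

For you, that would mean attributing the 20 kDa to δ and crediting the new host with a cleavage it may hardly perform.

The HEK293 version of this protein goes from about 200 to 180 kDa on reduction even though most of it is uncleaved, and the reason is unknown. I can only suspect the same of CHO material, because each host needs its own test. Still, that exception is enough to show that a drop, even of the predicted size, doesn't prove processing.

Probe both samples for the His tag, on gels that retain small products. If CHO cells cleave most of the protein, reduction should strip the signal from the large band and put it somewhere near 25 kDa. Signal that stays behind marks uncleaved chains. Then give an aliquot 10 mM DTT overnight at 4 °C, desalt, and measure it and an untreated aliquot by MALDI-TOF. Compare those masses with each other, since glycans spoil comparison with the sequence. Conclude that the protein is largely processed only if its main species loses the tag and about 11 kDa plus glycans.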